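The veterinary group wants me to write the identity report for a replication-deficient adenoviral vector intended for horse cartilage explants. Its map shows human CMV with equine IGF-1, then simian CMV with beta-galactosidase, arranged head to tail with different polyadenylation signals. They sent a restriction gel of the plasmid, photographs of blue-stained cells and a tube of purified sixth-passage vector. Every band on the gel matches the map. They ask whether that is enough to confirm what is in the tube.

Their gel describes the starting DNA, and six rounds of growth separate it from this tube. What catches my eye is IGF-1 lying between two CMV promoters. The human and simian versions match at only about 61% of positions, yet they can recombine, probably because a few short stretches are well conserved. The enclosed gene can dwindle to a trace in half as many passages as this stock has had, and different polyadenylation signals do not prevent it. Blue staining cannot reassure me, since the downstream gene survives.

I will work through it in this order.

1. I will prepare a second map in which the promoters have merged and only beta-galactosidase remains.

2. From the two maps, I will find enzymes giving clearly different patterns, with IGF-1 on a fragment of its own in at least one.

3. I will request the plasmid, extract DNA from their tube and cut both together. I will judge the IGF-1 band against backbone bands in its own lane, so that loading cannot mislead me, and search for the predicted new band.

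4. I will run copy-number qPCR for IGF-1 and the backbone. The ratio of the two in the vector, divided by the same ratio in the plasmid, is the retained fraction. My report will say that at most this fraction is intact.

5. If the deficit is large, I will recommend keeping human CMV and switching the second promoter to EF1α, whose origin is unrelated. If they do not need both genes in every cell, they could instead titrate a mixture of two single-gene vectors.

I should tell them that support for this concern is limited and gives no rate for their gene. Only testing will settle it, for this stock or a redesigned one. Meanwhile, I cannot sign off on the tube.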